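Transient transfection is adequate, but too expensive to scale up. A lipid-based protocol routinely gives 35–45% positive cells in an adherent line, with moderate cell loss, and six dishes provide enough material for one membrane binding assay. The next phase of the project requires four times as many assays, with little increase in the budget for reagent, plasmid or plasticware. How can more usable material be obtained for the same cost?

Switch to linear PEI for an immediate saving, and start a stable pool in parallel if the same construct will be used throughout. PEI makes reagent cost almost negligible, but a fourfold increase on the same plasmid and plastic budget also needs more target per cell or less membrane per assay.

For PEI, use the 25 kDa linear form or the more easily dissolved 40 kDa form at 1 mg/mL. Start with 8 to 10 µg DNA per 10 cm dish at 70 to 80% confluence and a 3:1 mass ratio of PEI to DNA, complexed for 15 minutes in serum-free medium. In small wells, compare ratios from 2:1 to 4:1, half the DNA, and harvests at 48 and 72 hours. Judge by specific binding per unit cost. Adding 2 to 5 mM sodium butyrate the day after transfection often raises expression.

A stable pool removes the recurring DNA and reagent costs, avoids transfection losses, and can more than double the expressing fraction, although expression per cell may be lower. Allow two to four weeks for selection, sort or clone if necessary, and freeze stocks early. Use an inducible promoter if the target is toxic.

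If the cell background is negotiable, HEK293T commonly reaches 70% or more with PEI. Suspension HEK293 cells in reusable flasks save the most plastic, provided a suitable shaker is available and the medium is affordable. These are the better routes when constructs change often.

If the lipid protocol is kept, the pan-caspase inhibitor Q-VD-OPh may raise both survival and the positive fraction, since lipofection can trigger apoptosis. Add it 20 minutes before the complexes and keep it present for 48 hours. The gain is uncertain with only moderate cell loss, and at 100 µM it can cost as much as the lipid. Compare 10, 30 and 100 µM with matched DMSO in small wells, and adopt it only if the extra binding per well repays the cost.

Also titrate the membrane in the assay, which may be the quickest gain. If half as much gives a good specific signal, doubling the yield meets the goal. Rehomogenize the first low-speed pellet to recover trapped membranes, and store pooled batches in single-use aliquots at −80 °C.

Before committing, compare Kd and Bmax with the current preparation to confirm that affinity is unchanged and measure the real gain.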